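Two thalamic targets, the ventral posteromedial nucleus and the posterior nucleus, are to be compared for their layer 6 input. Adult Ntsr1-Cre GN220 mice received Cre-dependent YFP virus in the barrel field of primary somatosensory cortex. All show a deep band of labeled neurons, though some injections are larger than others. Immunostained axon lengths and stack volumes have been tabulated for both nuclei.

Pooling raw lengths would confuse innervation with injection size and sampled volume. Length is roughly labeled cell number times density per cell times volume. Dividing by volume gives density, and dividing one nucleus's density by the other's within each mouse approximately cancels cell number. Attributing that ratio to layer 6 would require checking in medial prefrontal cortex, where labs disagree and Ntsr1-Cre can label accumbens-projecting layer 5a cells. These injections lie in primary somatosensory cortex, where the line's corticothalamic identity is established. Calculate the ratios and report them as layer 6 input.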